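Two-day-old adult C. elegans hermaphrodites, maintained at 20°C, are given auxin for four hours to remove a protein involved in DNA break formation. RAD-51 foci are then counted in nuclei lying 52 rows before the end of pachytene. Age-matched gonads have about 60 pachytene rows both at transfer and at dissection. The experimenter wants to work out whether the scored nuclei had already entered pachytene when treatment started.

A fixed nucleus is seen at its starting position plus whatever distance it traveled during treatment. If x counts rows remaining before pachytene ends, a nucleus moving at a steady speed v for t hours satisfies

starting x = scored x + vt.

Using a single v requires that speed stay roughly constant along the path. That condition fails when nuclei enter the last 20 or so pachytene rows, where they slow to about 0.8 and then 0.57 rows per hour. There, the standard one row per hour overstates travel by about half, and the path must be divided by region.

These nuclei were scored at x = 52, and all their earlier positions were farther still from the slow region. The standard approximation therefore holds, giving

starting x ≈ 52 + (1 × 4) = 56.

In a 60-row pachytene, this places them about four rows past its beginning when auxin was applied. An error of a row either way leaves the assignment unchanged. The experimenter can report that they were already in early pachytene.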